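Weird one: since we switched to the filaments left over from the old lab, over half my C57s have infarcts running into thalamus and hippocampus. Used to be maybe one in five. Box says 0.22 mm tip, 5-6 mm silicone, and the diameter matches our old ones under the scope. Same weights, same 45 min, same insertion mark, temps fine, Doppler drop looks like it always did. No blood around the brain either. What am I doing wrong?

My bet is the coating length. A 5 to 6 mm sleeve can cover the posterior cerebral artery origin and deep branches supplying thalamus and hippocampus. Many C57s have poor posterior communicating arteries and can't compensate, and Doppler over MCA cortex won't show it.

1. Compare silicone length with an old filament, which I suspect was shorter.
2. Order the same 0.22 mm tip with about 1.5 mm of coating, keeping your insertion depth and Doppler criterion.
3. Alternate the two types in a few mice and compare TTC staining at 24 hours.

If the old coating was equally long, check the leftovers for stiff or lumpy silicone and try a fresh batch. Analyse the mice already done as a separate batch.

If posterior infarcts persist with short coatings, try keeping the common carotid open during occlusion to feed that territory, temporarily tying the pterygopalatine artery to limit collateral flow. This may not help everywhere, so recheck with TTC.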